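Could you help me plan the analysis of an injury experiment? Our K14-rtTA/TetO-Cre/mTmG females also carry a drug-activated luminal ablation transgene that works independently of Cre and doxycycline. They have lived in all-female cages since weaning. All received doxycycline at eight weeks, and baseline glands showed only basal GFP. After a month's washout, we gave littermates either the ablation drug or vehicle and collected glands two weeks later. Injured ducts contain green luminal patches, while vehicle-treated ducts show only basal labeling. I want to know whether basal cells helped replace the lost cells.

A Cre reporter passes from a marked cell to its descendants, so it records ancestry as long as no new cells are marked during the chase. With your driver, that condition can fail during pregnancy, when luminal cells may become labeled without doxycycline. Small clones at lactation must then be compared with those in never-induced mice at the same stage. Your females have never been pregnant, and your vehicle group stayed basal over the same chase. You can analyze this as an ordinary lineage trace.

1. Quantify the starting label. In baseline glands, record the GFP-positive fraction of basal cells and the number of luminal cells you inspected.
2. Sample injured and vehicle glands in the same way. Choose ducts without looking at GFP, and code the images before scoring.
3. Confirm cell identity with K8 and K14 staining in confocal stacks. Basal processes carrying membrane GFP can wrap around an unlabeled luminal cell, so require a complete green outline.
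4. For each mouse, record luminal patches per amount of epithelium, cells per patch and the GFP-positive fraction of luminal cells.
5. Note whether patches touch labeled basal cells. That arrangement fits conversion, although it adds little if most of the basal layer is green.
6. Compare injured and vehicle means, using mice as replicates, and report the difference with a confidence interval. If basal labeling was incomplete, state that descendants of unlabeled basal cells were missed.

If the counts bear out your images, conclude that labeled basal cells produced luminal cells after ablation. This agrees with the known ability of basal cells to replenish a damaged luminal layer. Limit the claim to repair, since the experiment does not show that they supply luminal cells in an uninjured gland.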